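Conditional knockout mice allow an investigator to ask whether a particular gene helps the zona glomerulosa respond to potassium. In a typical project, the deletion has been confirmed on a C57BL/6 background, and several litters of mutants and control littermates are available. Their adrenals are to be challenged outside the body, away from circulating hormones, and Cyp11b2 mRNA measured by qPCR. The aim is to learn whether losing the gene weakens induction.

A quick comparison in males could wrongly dismiss the gene as irrelevant, since even normal male fragments show no detectable induction after 90 minutes of a step from 3 to 5 mM K+. Female fragments approximately double the transcript and therefore have a response to lose. **Make the primary comparison in females.** Combining the sexes may shrink the apparent effect by about half, and a normal aldosterone response in living males is no assurance that their isolated tissue will respond.

Allow about six eight-week-old females per genotype initially. Provide a diet containing less than 0.02% potassium overnight. This belongs to the working procedure, although its independent contribution is unknown.

Clean the adrenals of fat and quarter them, keeping the two glands apart. Perifuse with carbogen-gassed medium at 37°C and 0.15 mL/min, first for 30 minutes at 3 mM K+ and then for 60 minutes with vehicle added. Switch one gland to 5 mM for 90 minutes, leaving the other at 3 mM. In an additional group of control females, replace vehicle with 10 nM tacrolimus during pretreatment and stimulation to show what complete suppression looks like.

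For each gland, ΔCt is the Cyp11b2 Ct minus the reference Ct. For each animal, ΔΔCt is stimulated ΔCt minus unstimulated ΔCt, and induction equals 2^(−ΔΔCt). Test the genotype difference on the ΔΔCt scale.

Before committing scarce mutants, verify that control females give a ΔΔCt near −1. Their standard deviation, s, sets the final group size at approximately 16s²/d² for 80% power to detect a difference of d cycles. Absent induction calls for a review of sex and feeding before any change in stimulus.

The lack of a male response is not firmly established and may depend on strain, concentration or duration. A project requiring males should first find conditions that induce the transcript in control males, with females run in parallel.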